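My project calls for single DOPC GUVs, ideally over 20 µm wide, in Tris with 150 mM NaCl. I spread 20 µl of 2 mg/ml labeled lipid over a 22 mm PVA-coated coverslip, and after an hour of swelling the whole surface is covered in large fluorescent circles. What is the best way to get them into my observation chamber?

Most people tap the chamber, but at your salt concentration those circles are probably crowded, attached hemispheres, and tapping will release dense clumps. Sonicating instead produces smaller, damaged vesicles.

Start again with just 5 µl of 1 mg/ml lipid, spread uniformly so the vesicles grow apart. After vacuum drying and swelling, gently pipette 200 µl of buffer up and down just above the surface, avoiding knocks. Move them with a cut tip onto casein-treated glass. That load is only a qualitative starting point, so reduce it if you still see touching rings after transfer.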